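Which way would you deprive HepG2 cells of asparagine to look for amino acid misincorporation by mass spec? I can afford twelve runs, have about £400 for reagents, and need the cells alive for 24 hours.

I'd use asparagine-free medium plus a low dose of E. coli asparaginase. HepG2 cells make their own asparagine and induce asparagine synthetase when short of it, so omission alone may do little. Standard DMEM already lacks asparagine, so use it with 10% dialysed serum and no non-essential amino acid supplement. A small bottle of serum and a vial of enzyme should fit your budget, but get quotes first.

Before spending any runs, try 0, 0.01, 0.1 and 1 U/ml for 24 hours. Choose the lowest dose that slows growth or induces ATF4 while leaving viability above about 85%. The enzyme also consumes glutamine, which can produce both effects, so supply 4 mM and replace the medium and enzyme at 12 hours.

Use your twelve runs for four independent replicates each of DMEM with 0.1 to 0.4 mM asparagine, DMEM alone, and DMEM with enzyme. Grow everything with asparagine for a week beforehand so the cells aren't already adapted, then wash twice and start at about 50% confluence. An add-back with enzyme present is a poor control because the asparagine is quickly destroyed.

Acquire high-resolution data-dependent runs on tryptic digests with long gradients. Search first for serine replacing asparagine (−27.011 Da), the best documented substitution in asparagine-starved mammalian cells, then search more broadly. Require fragment ions that localise the change, and quantify each variant against its normal peptide. Disregard apparent aspartate substitutions, which are indistinguishable from deamidation.

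Sensitivity is the main risk, since old protein dilutes the errors and starvation slows new synthesis. Run one control and one enzyme sample first and inspect abundant proteins. If nothing appears, switch the remaining runs to targeted measurement of predicted serine variants, keeping spare digest for this purpose.

If the cells shrug off the pilot treatment, add asparagine synthetase siRNA 48 hours beforehand. Knockdown in asparagine-free medium without enzyme is also the better choice if you must exclude glutamine depletion.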